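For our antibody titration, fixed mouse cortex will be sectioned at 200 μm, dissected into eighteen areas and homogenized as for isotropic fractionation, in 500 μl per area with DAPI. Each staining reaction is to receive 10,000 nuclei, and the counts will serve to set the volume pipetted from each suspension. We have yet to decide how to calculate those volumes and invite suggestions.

Reviewer's response. Dividing a specimen into many bits invites small losses that build up unseen. Probably for that reason, cortex prepared this way can yield 25-30% fewer nuclei than intact tissue, without washing or visible loss. Anyone reporting cells per area should calibrate against the unsectioned opposite hemisphere or, failing that, use an estimated factor near 1.4.

That error arises only when a count stands for the original tissue. You need the concentration in the tube, and nuclei lost beforehand are absent from both the counting chamber and the pipette.

Use the ordinary calculation, with no intact control or multiplier. Mix each suspension, count aliquots, and divide 10,000 by the measured nuclei per microlitre. At 400 nuclei per microlitre, for example, pipette 25 μl into the reaction.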